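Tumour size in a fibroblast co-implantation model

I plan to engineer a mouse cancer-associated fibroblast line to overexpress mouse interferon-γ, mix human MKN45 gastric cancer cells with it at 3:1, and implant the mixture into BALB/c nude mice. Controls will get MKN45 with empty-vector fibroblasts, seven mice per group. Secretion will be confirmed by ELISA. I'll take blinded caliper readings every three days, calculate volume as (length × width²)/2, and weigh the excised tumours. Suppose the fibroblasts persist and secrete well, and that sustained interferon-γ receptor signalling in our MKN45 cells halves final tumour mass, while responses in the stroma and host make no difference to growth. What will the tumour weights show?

Tumour weight responds to the total mass of cancer cells, stroma and fluid. Since stromal and host responses are stipulated not to affect growth, a difference between groups requires the secreted interferon-γ to activate receptors on the MKN45 cells themselves.

That makes the species pairing the central risk. Many signals cross adequately between mouse stroma and human tumour cells, but interferon-γ is strongly species-specific. The mouse cytokine does not productively engage the human receptor. To halve tumour mass it would have to sustain substantial signalling, whereas its activity on human cells is negligible, and high local secretion is not expected to overcome this. The fibroblasts and host cells can respond, but that route has no effect on growth under the stated assumptions.

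The ELISA would give false reassurance, because it detects secreted protein regardless of whether the cancer cells can respond. Moreover, if MKN45 growth were entirely insensitive to interferon-γ signalling, the weights would be the same as those expected here, so the experiment cannot distinguish the two possibilities.

The tumours will therefore weigh about the same in both groups, with overlapping caliper curves and no halving. Concluding that interferon-γ signalling does not restrain MKN45 would be a false negative. The fibroblasts should instead express human interferon-γ. Before implantation, their conditioned medium should be shown to induce STAT1 phosphorylation or IRF1 in MKN45 cells, with recombinant human interferon-γ as the positive control. With sustained signalling established, the roughly twofold reduction should appear.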